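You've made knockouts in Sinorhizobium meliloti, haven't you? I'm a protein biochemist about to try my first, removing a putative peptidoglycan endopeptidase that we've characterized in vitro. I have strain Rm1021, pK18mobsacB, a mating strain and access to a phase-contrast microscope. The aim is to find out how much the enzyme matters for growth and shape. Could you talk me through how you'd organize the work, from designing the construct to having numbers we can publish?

I haven't, being an AI, but the standard route is an unmarked, in-frame deletion, which takes about a month.

1. Clone fused 700 to 1,000 bp flanks into pK18mobsacB, retaining a few codons at each end and sparing neighboring genes. Sequence the insert.
2. Mate into Rm1021 overnight on TY at 30 °C. S17-1 donates directly, whereas DH5α needs a helper.
3. Select integrants on streptomycin (500 µg/mL) and neomycin (200 µg/mL), which selects better than kanamycin here. Allow three to five days, then restreak.
4. Grow overnight without neomycin and plate on TY with 10% sucrose. Screen neomycin-sensitive colonies, including tiny ones, by PCR from outside the arms, and immediately freeze mutants from two independent integrants.
5. Complement with the wild-type gene and a catalytically dead version, including empty vector controls.
6. Using the earliest stocks, measure doubling times in TY, LB and minimal medium. Image at least 200 exponential-phase cells per culture on agarose pads and measure length, width, chaining and branching in MicrobeJ. Use three or more independent cultures, running statistics on culture means.
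7. Passage mutants and parent at least five times and compare with the earliest stocks. Wall hydrolase defects can fade even without a suppressor detectable by sequencing, though yours may be stable. If they fade, report both states with passage numbers, taking the earliest as your best estimate.

If 50 or so colonies are all wild type, try deleting with a complementing copy present, then deplete it to test essentiality. If even fresh mutants look normal, redundancy is likely, as is common with endopeptidases, so try low salt, detergent or beta-lactam stress, then delete the closest paralog.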